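Antithrombin staining is supposed to tell researchers whether a cell's heparan sulfate sugars carry 3-O-sulfate. My reading says that it recognises only some of the motifs bearing that group. An enzyme knockout can erase staining yet leave most of the modification, so unchanged uptake of a ligand wrongly suggests that the modification is dispensable.

What I take from this is that losing a selective signal can't establish that the whole class has gone.

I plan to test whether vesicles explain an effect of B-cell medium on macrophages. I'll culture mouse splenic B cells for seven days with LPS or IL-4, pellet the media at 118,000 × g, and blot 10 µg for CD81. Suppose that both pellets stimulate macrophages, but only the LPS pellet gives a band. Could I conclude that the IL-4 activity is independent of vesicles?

I'd be making the same argument: signal gone, activity retained, therefore target unnecessary. CD81 stands where antithrombin did, and my supposedly empty pellet may hold the very vesicles I'd be dismissing. The reasoning matches, though the cause of the marker difference is unknown.

So I couldn't. These cultures give strong vesicle CD81 with LPS, and strong CD63 with LPS plus IL-4, but neither is dependable with IL-4 alone. CD9 is. I'll probe both pellets for CD9, using 10 µg under non-reducing conditions, with cell-free medium processed alongside. A band above that control would support vesicles being present, and keep them among my candidates for the activity.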